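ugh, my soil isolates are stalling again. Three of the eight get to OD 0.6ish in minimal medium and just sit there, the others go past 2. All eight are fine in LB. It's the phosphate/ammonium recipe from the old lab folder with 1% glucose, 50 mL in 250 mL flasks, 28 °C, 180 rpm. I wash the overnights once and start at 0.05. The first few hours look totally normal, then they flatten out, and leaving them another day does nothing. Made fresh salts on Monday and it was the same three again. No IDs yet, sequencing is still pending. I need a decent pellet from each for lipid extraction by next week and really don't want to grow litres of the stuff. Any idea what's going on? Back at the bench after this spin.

They're probably acidifying the medium. Many soil bacteria turn glucose into gluconic or other acids, and 1% is enough to overwhelm a modest phosphate buffer, especially as ammonium uptake also lowers pH. LB has very little sugar, so you wouldn't see it there.

After this spin, put supernatant from a stalled culture and a good one on pH paper. If the stalled one is around 5.5 or lower and the good one is nearer neutral, that's very likely it. Remake the medium with 100 mM MOPS at pH 7.2 (filter sterilise the stock) and cut the glucose to 0.4 or 0.5%. Raising phosphate to about 100 mM is a reasonable substitute. If they still turn acidic, try 20 to 30 mM succinate, which pushes pH up as it's used, or 0.4% glycerol, allowing for a longer lag.

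If the pH is fine, they're probably running out of a trace metal or a vitamin or amino acid carried over from LB. Split a stalled culture into 5 mL portions and give one trace elements including about 10 µM iron, one a vitamin mix, one 0.05% yeast extract and one nothing. Whichever grows by morning tells you what to add. Given your deadline, I'd also start each of the three today in buffered medium with trace elements and vitamins, so you aren't waiting on the diagnosis.

You shouldn't need litres even if nothing works. Four 50 mL flasks at OD 0.5 give about the same biomass as one at OD 2, roughly 30 to 50 mg dry weight, which is usually enough for a fatty acid profile or lipid LC-MS. Harvest those before they flatten, because acid stress and stationary phase both change membrane lipids. If you're comparing isolates, grow all eight in whichever medium you settle on and collect them at the same growth phase.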